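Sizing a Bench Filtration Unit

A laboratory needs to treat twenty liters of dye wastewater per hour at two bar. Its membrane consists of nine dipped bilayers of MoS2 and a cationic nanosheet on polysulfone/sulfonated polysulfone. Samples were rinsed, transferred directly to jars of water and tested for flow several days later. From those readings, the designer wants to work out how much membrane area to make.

A dipped MoS2 coating that has never dried can lift off this support in water. These flows may therefore partly represent uncovered support, leading to an undersized unit. Prepare new samples and dry them for 10 minutes at 60 °C before immersion. Avoid complete drying, which collapses support pores. With nanosheet spacers, the brief treatment costs roughly a fifth of the permeability. Its adhesion benefit has been judged only by eye, so confirm that polyethylene glycol rejection survives storage. Then estimate area as required flow/(new permeability × pressure), before allowing for fouling.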